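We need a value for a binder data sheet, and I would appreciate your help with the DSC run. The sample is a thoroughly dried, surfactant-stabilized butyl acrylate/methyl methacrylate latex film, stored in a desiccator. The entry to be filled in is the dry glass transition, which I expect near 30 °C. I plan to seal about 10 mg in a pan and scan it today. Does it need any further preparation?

No, your preparation is right. Films like yours need extra time when the question is how they bind water after drying. Water enters over days, so a piece wetted in the pan and scanned promptly shows less total bound water and no freezing bound peak. For that question you would immerse it for about a week, cool to −60 °C to see the peak near −45 °C, and report the soak time.

Your data sheet asks for the dry glass transition. Absorbed water would plasticize the polymer and lower the transition, so soaking would change the very value you want.

Keep the film in the desiccator until you are ready, then weigh the piece and seal it without added water. Run your usual heat, cool and reheat program, with enough baseline on both sides of 30 °C. Take the midpoint of the heat capacity step on the second heating, and record the heating rate and drying conditions with it. Run the film dry today and put that number on the sheet.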